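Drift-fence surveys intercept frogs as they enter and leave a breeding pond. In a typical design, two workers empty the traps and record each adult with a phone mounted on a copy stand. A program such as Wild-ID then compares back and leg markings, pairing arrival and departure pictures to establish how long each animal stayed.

Place a plain dish of shallow, clean, amphibian-safe water beneath the phone. One worker briefly submerges the frog, back uppermost, and gently draws its ankles rearwards, stopping short of full extension. The other takes the picture once the surface is calm. Drying and shading alone leave shadows from the body's relief, which programs can confuse with pigment. Immersion suppresses both these and gloss, while the hold displays the same leg markings at every capture. Evidence across equipment is thin, so confirm that known recaptures rank highly with your own setup.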